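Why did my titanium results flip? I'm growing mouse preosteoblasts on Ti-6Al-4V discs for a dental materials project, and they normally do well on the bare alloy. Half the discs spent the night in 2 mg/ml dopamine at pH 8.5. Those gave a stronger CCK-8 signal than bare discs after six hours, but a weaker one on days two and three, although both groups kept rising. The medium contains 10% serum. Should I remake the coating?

Don't remake it yet, because a good coating can behave this way. Where the bare material already suits cells, polydopamine alone can help them stick and then slow their division. The attachment advantage lasts around half a day, after which the control overtakes it. The slowing depends on touching the layer, so it can occur even when loose polydopamine does nothing. Serum will not stand in for grafted collagen.

To find out, run uncrowded discs for 6, 24, 48 and 72 hours, measuring CCK-8 and DNA content on matched sets. Convert DNA to cell number, then divide blank-subtracted absorbance by that number. Similar values on both surfaces mean that you have fewer cells, each working normally. Add EdU or Ki67 staining to confirm reduced division before anyone calls it cytotoxicity. Rule out assay interference by putting fresh and already colored reagent on cell-free discs, and cross-check with ATP.

The supporting work comes from one lab and others report differing results, so rely on these checks for your own cells.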